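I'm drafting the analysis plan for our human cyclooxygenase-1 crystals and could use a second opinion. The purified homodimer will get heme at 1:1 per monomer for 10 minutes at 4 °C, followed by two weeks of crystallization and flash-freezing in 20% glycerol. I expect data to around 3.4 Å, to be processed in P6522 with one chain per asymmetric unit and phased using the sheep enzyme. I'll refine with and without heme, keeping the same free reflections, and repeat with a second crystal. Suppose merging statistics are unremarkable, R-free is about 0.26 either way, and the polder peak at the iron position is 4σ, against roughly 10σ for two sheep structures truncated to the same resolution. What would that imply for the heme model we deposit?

With one chain per asymmetric unit, the dimer sits on a crystallographic twofold, so your map averages its two subunits. Could that hide well-bound heme? The subunits would have to differ enough to displace the iron substantially, which is unlikely for a cofactor anchored to the proximal histidine. Ordinary merging statistics and an R-free of 0.26 at 3.4 Å also give no reason to doubt P6522. Even if only one subunit held heme, the average would still correctly indicate incomplete occupancy.

A 4σ peak against roughly 10σ therefore points to low-occupancy or poorly ordered heme. The ratio isn't an occupancy measurement, because sigma levels depend on map quality, and occupancy and B-factor are hard to separate at this resolution. The unchanged R-free says little about so few atoms.

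I wouldn't deposit a fully occupied heme. If both crystals show density extending over the porphyrin plane, model it at a fixed partial occupancy with B-factors near those of its neighbours. If there is only an isolated peak, omit it and describe the residual density in the deposition.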